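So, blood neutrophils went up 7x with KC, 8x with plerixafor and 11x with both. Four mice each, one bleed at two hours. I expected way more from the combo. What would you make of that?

That's about what I'd expect, as this pair tends to be roughly additive. Adding the increases over baseline predicts 14x, and four mice per group are unlikely to distinguish that from 11x.

You may also have missed the peak. KC acts within about 15 to 60 minutes, whereas plerixafor peaks over one to three hours. Alternatively, both draw on the same marrow reserve, so full doses may be approaching a ceiling.

I'd repeat with small bleeds at baseline, 30, 60 and 120 minutes, include vehicle, and test the interaction on absolute counts. Give plerixafor 20 minutes before intravenous KC, since simultaneous dosing can kill mice. Tolerance and yield vary between labs, so pilot any new schedule. Early separation would point to timing, in which case try KC an hour after plerixafor. If the curves plateau together, lower both doses to leave room to see synergy. For now, report strong mobilization by each, without evidence of synergy at two hours.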